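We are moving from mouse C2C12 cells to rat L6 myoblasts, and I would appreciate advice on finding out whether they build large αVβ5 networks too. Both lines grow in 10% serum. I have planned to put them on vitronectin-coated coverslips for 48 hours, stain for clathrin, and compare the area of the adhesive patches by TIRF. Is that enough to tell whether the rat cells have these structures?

Add coverslips thinly coated with neutralized, polymerized fibrillar collagen I, and identify networks by integrin together with stonin1. C2C12 cells build large networks on collagen within one to three days but need about ten on vitronectin, so even your positive control would probably look negative. Clathrin would miss most of any network present, so quantify its plaques separately.

The timing is based on representative C2C12 images and may not transfer to L6. Score the fraction of network-bearing cells in each line on both coatings at 24, 48 and 72 hours.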